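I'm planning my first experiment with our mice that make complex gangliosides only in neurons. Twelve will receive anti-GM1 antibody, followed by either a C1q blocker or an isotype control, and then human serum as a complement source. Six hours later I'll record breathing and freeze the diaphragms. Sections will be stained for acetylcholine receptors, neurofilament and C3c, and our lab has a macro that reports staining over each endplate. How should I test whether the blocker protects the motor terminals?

Use your macro for C3c, but judge the axons by shape. At six hours in these mice, neurofilament often breaks into pieces that stay over the endplate and still stain. A signal measurement can therefore make a working blocker look useless, whereas scoring by eye detects the protection.

Settle the definitions before you compare groups. Call a terminal normal if its branches are distinct and continuous, and abnormal if the staining is fragmented or missing. Even brilliantly stained fragments count as abnormal.

Have a colleague code the slides. Pick endplates with only bungarotoxin displayed, so that the state of the axon cannot influence your choice, and then reveal the neurofilament and classify each terminal. A hundred or more per mouse is a practical target, though no number has been shown to be best.

Divide normal terminals by all endplates scored in each mouse and multiply by 100. Check that anti-GM1 exposure is similar between groups, and interpret the scores with C3c and breathing. Base your conclusion on those twelve percentages, one per animal.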